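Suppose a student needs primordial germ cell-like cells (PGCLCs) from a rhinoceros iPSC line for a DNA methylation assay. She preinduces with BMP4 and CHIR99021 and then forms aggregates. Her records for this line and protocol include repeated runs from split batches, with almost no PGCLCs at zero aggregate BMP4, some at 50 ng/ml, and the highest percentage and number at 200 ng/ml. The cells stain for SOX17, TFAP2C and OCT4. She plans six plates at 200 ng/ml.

**Question 1. When can the usual aggregate dose of BMP4 be a poor choice?**

It can be a poor choice after a preinduction containing BMP4 and CHIR99021. In that setting, further BMP4 can lower the PGCLC percentage, and aggregates without it may be the richest. A line that induces poorly after such a preinduction therefore calls for a comparison of doses that includes zero.

**Question 2. Which fact decides this student's case?**

Her records already contain that comparison, made with the same line and protocol. Both percentage and cell number rise with added BMP4, and staining confirms what the cells are. Her preinduction alone could not predict the best dose, but her own measurements identify it. Leaving BMP4 out would cost her nearly all her PGCLCs.

**Question 3. What should she do next?**

She should proceed as planned, with no further titration. She preinduces as usual, sets up all six plates with 200 ng/ml BMP4 in the aggregation medium, and sorts the PGCLCs on day 4 for her methylation assay.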